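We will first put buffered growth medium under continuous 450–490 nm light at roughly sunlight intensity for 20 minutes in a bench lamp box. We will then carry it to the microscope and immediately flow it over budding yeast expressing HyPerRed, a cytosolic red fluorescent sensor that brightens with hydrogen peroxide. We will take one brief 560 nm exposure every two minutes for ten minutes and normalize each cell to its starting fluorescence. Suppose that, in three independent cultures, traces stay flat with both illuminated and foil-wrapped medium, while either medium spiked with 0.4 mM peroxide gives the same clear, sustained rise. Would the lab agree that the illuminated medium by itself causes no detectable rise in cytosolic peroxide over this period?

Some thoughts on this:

Blue light can excite riboflavin in growth medium and generate peroxide, so a flat trace makes me ask whether a real rise could be hidden. Might illuminated medium contain photoproducts that quench the sensor or blunt its response? If so, the peroxide spike should look weaker in that medium. It gives the same clear, sustained rise in both, which shows that delivery works and the sensor responds in the very medium being tested.

Could a pH or temperature difference cancel a signal? HyPerRed is sensitive to pH, and a lamp can warm liquid. But the medium is buffered, and any dimming would have to match the peroxide response in size and timing across three cultures while leaving the spiked traces alike. That is too much coincidence for me to take seriously.

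What about the imaging light making peroxide in both media and erasing the contrast? Flavins absorb essentially nothing at 560 nm, and there are only about six brief exposures. The flat foil-wrapped traces also argue against meaningful bleaching or photoactivation. The cells themselves never enter the lamp box, so its blue light cannot act directly on the sensor.

Then could something be lost on the way to the microscope? Singlet oxygen and excited flavins vanish within a fraction of a second, but hydrogen peroxide generally lasts far longer than an immediate transfer, and the claim concerns what the medium does by itself after illumination. A small amount might be cleared by the cells' peroxiredoxins before the sensor sees it, and a 0.4 mM spike does not establish a detection limit. That would matter for a claim that the medium contains no peroxide, whereas this one concerns only a detectable cytosolic rise.

The lab should agree. Given those results, I am confident in the conclusion as worded, that illuminated medium by itself causes no detectable rise in cytosolic peroxide over these ten minutes.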